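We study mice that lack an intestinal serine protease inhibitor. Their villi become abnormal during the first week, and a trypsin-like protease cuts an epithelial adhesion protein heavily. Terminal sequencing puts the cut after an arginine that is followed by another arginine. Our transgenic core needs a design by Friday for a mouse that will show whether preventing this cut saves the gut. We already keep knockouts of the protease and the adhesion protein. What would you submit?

Submit one substitution, converting the arginine before the cut to glutamine. That may well eliminate most excess cleavage. Replacing both arginines risks an adhesion defect that reproduces the very gut disease you want to cure.

Your two knockout colonies provide the decisive test. With the inhibitor present, follow knock-in homozygotes, both knockouts and wild types for survival, villus histology and dextran permeability. Reject a line that tracks the adhesion knockout, however normal its protein levels, junctional staining and dimers appear. Tracking the protease knockout instead suggests a need for physiological cleavage.

After crossing to inhibitor-deficient mice, run gut lysates on one gel and calculate cleaved over intact signal, r. Protection is (r_deficient − r_edited_deficient) / (r_deficient − r_healthy). Poor protection would be the reason to reconsider the second arginine.

Look for rescue in week one, provided the edit alone is still harmless then. Should disease persist, check substrate levels and delete the protease too. Recovery at unchanged cleavage suggests another protease action.

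The precedent is a single protein, so watch for later defects.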